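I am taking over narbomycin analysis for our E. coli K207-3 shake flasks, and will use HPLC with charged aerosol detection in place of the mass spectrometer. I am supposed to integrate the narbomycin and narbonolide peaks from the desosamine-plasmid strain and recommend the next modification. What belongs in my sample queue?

I need an empty-vector culture under matching selection, plus standards for both compounds. On any detector, a lone narbomycin peak can disguise a roughly thirtyfold drop in output caused by adding the sugar genes. After checking recovery and cell density, I'll compare the strains' combined moles of glycoside and aglycone. Removing host pathways that share the TDP-sugar precursor lifts such depressed titres over tenfold. If our producer trails badly, I'll recommend knocking out rmlC, wecD, wecE, vioA and vioB before touching the synthase, even with no narbonolide visible.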